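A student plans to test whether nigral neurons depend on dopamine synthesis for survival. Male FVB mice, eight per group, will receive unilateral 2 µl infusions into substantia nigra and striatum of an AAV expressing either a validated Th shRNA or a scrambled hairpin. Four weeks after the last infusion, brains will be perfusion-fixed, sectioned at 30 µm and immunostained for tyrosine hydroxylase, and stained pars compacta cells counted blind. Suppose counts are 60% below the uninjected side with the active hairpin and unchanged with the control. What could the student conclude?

Tyrosine hydroxylase immunostaining reveals a neuron only if it contains enough of the enzyme to cross the detection threshold. It usually serves as a marker of nigral dopamine neurons, but here the hairpin is designed to remove that very protein. Four weeks is ample time for existing enzyme to turn over, so a living neuron with strong knockdown can vanish from the count just as a dead one would.

The student can therefore conclude only that the hairpin reduced the number of detectably TH-positive cells by 60%. Efficient knockdown in about 60% of the neurons could give this entire result with no death at all. Real degeneration, or a mixture of the two, would look the same. The scrambled control argues against damage from the infusion or vector itself, but it does not lower TH, so it cannot separate these explanations. Blind counting cannot either.

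To test survival, the student needs a count that does not depend on TH. Stereological counts of Nissl-stained or HuC/D-positive neurons in the pars compacta, supported by another dopaminergic marker such as the dopamine transporter, could be made on spare sections. Preserved neuron numbers with many TH-negative cells would indicate silencing, whereas a matching fall in total neurons would indicate death. If neurons are lost, rescue with an shRNA-resistant Th would help tie that loss to dopamine synthesis and exclude off-target toxicity.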